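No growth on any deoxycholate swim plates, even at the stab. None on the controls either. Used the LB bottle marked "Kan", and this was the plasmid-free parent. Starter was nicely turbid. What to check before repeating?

Kanamycin is almost certainly the cause. The plasmid-free parent should be sensitive, and using that bottle for all the plates explains why the controls failed too. Confirm with whoever made it that "Kan" means the antibiotic was already added, and check that your starter was grown in plain LB. This run tells you nothing about deoxycholate yet.

You can test this alongside the repeat. Streak the starter on plain LB agar and LB with kanamycin, and spot some onto a failed control plate beside a resistant strain. If the parent grows only on plain LB and the resistant strain grows on the old plate, that settles it. If the starter came from the same Kan bottle, its turbidity is suspect, so restreak the parent from the freezer in case you grew a plasmid carrier or contaminant. Should the parent fail on plain LB too, replace the starter. Should both strains grow on fresh plates but neither on the old one, remake the medium from fresh ingredients.

For the repeat, use antibiotic-free LB with 0.3% agar, or your usual percentage, and split one batch between control and treatment plates. Add filter-sterilised sodium deoxycholate once the agar has cooled to about 50 °C, pour 25 ml per plate and let them set for a few hours. Stab fresh culture halfway into the agar and incubate lid up at your usual temperature. For E. coli or Salmonella at 30 to 37 °C, expect a visible halo on the controls within about four to eight hours.

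If the controls then grow but the deoxycholate plates do not, run a twofold dilution series in broth and choose doses that leave growth intact. If you are comparing against plasmid-carrying strains, use the parent with empty vector so that everything can share the same kanamycin plates.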